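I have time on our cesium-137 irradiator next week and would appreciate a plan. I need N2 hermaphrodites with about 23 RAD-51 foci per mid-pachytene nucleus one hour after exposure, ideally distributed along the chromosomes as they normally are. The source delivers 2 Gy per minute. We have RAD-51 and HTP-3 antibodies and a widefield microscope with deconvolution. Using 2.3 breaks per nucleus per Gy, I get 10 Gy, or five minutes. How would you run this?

You are likely to need about 26 Gy, or 13 minutes. Five minutes would probably leave you with around 12 foci.

The yield you used is inferred from crossover markers at low doses and from mammalian cells, and it overpredicts induced RAD-51 foci roughly threefold. It is unresolved whether fewer breaks form or some are repaired quickly or without RAD-51.

1. Base the estimate on foci. Between about 10 and 30 Gy, dose ≈ (target foci − 5) / 0.7, where the target includes endogenous foci. For 23, that gives about 26 Gy.

2. Bracket that estimate generously. It rests on one laboratory and one fixation time, and other labs' results are mixed, so test it with 0, 10, 20, 30 and 45 Gy. On your source, those take 0, 5, 10, 15 and 22.5 minutes.

3. Irradiate 22 to 24 hours after L4 and fix one hour later. Score at least six gonads per dose across two biological replicates.

4. Keep to mid-pachytene, because premeiotic and late pachytene nuclei show fewer foci. Exclude the very heavily stained apoptotic nuclei near the mid-to-late pachytene transition.

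5. Collect three-dimensional stacks at 0.2 micrometer steps and deconvolve them before counting. Where foci run together, divide the track length by the mean diameter of a single focus.

6. Plot your counts against dose, interpolate to 23 and confirm that dose in an independent batch. Counts far below the predicted break number do not by themselves mean that staining failed. Report them as foci, never as breaks.

7. Trace the HTP-3 axes and divide each into thirds. Expect about 80% of foci in the outer thirds, against 67% for an even spread. This pattern should persist up to 30 Gy but essentially disappears at 60 Gy. Around 100 Gy, expect half the foci in the center and axes about a quarter longer. For your purpose, aim to stay within 30 Gy.

Recalibrate if you change the recovery time or imaging method, or move to a tagged strain or a repair or chromatin mutant. Several such mutants show more foci at the same dose.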